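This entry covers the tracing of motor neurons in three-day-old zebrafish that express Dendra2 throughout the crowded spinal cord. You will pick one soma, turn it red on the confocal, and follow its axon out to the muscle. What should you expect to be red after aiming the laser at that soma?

With 405 nm, cells above and below may redden too.

1. Use the 60x NA 1.30 silicone lens and shallow targets, because conversion widens with depth.
2. Scan the soma with 473 nm (2–4 µW) and 635 nm (1–2 mW) together, measured at the sample, because this can mark one neuron alone.
3. In a spare larva, compare side views against 405 nm at equal, unsaturated red brightness, because stray marks lie at other depths.
4. Switch if only blue plus red leaves neighbors clean, since each red axon then belongs to your target.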